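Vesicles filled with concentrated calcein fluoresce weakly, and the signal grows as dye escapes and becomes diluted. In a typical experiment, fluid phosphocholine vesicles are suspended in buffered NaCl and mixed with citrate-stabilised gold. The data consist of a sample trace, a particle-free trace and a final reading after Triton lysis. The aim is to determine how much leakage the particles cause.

Begin with the signal. Dye released beyond background contributes F − Fblank, and all the dye available for release contributes FTriton − Fblank. Percentage release is therefore R = 100 × (F − Fblank)/(FTriton − Fblank).

Now consider what subtraction removes. NaCl was added to balance the calcein osmotically, and anything it does alone appears in both traces and cancels. Anything requiring both salt and gold appears only in the sample and survives. Thus R in saline combines the particle effect with a joint effect. The latter can account for nearly everything, since gold that causes leakage in 100 mM NaCl can bind and bend membranes in low salt with negligible release.

Separating them requires osmotic balance without added ions. Measure R in sucrose, with its own blank, holding buffer, pH, vesicle batch and particle-to-lipid ratio constant. Match both media to the measured internal osmolarity. Then R(NaCl) − R(sucrose) estimates the salt-dependent contribution.

This assumes sucrose is not protective, so repeat without either osmolyte, including an osmotic-leakage blank. The difference establishes no mechanism: bilayer stiffening and particle aggregation remain possibilities.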